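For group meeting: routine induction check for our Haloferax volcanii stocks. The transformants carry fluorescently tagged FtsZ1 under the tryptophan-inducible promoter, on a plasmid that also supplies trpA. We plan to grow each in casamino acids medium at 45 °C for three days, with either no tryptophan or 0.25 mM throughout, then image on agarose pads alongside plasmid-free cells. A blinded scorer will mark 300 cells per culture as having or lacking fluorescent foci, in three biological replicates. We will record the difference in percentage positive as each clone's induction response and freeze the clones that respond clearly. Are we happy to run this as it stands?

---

The score depends on uninduced cells lacking foci, so I first ask where tryptophan could come from. Acid hydrolysis destroys it, which makes casamino acids a suitable base. But the trpA marker encodes a tryptophan synthase subunit, and transformants growing without the supplement must be making their own inducer. That alone needn't switch the promoter fully on, although with trpA on a plasmid I would not assume the internal pool stays low enough to keep it silent.

Would modest basal expression matter? Tagged FtsZ1 assembles with the native protein, concentrating a small amount of fluorescence at the division site. A faint ring and a bright ring both count as positive, so both cultures could score near the ceiling despite a real increase in expression. Meanwhile, added tryptophan is also a nutrient that the cells can degrade. After three days, 0.25 mM may be substantially depleted, narrowing the difference further.

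Autofluorescence worries me less because the plasmid-free cells should reveal it, and brief mounting on agarose should affect both conditions alike. Blinding and replication handle scorer bias and sampling noise, but neither rescues a saturated score.

I can't be sure of this construct's basal level, but I think foci without added tryptophan are likely enough that we could discard good clones. I would change the readout before running this, using background-corrected fluorescence per cell at fixed, unsaturated exposure as the induction response. I would also take those images during exponential growth after dilution into fresh medium of each kind, then freeze the clones that brighten clearly and localize properly.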